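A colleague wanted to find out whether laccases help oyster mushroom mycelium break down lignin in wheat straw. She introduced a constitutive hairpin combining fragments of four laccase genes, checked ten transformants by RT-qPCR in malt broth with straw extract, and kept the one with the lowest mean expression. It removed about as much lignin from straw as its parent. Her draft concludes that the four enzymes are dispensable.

The conclusion is premature, because nobody measured laccase transcripts in the straw. Silencing by a multi-gene construct can change with the substrate, and an extract is an unreliable stand-in. Some targets may have returned to parental levels or surpassed them. Taking the mean could also have concealed a poorly silenced gene. Such shifts are documented in only a few fungi, so escape here is a possibility to test.

She should return to all ten transformants and select on solid straw, prepared exactly as for the lignin assay. A parental time course will identify early and established sampling points. Each point needs three or more separate bags per strain, including the parent and an empty-vector control.

Every laccase, targeted or otherwise, needs its own primers outside the hairpin. She should subtract the mean Cq of stable fungal references from each gene's Cq, then subtract the corresponding parental difference from straw of equal age. This gives ΔΔCq, and efficient assays give relative expression as 2^(−ΔΔCq).

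She can then retest several lines with all four targets reduced, measuring total laccase activity too. Any gene that escapes must be left out of her conclusion.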